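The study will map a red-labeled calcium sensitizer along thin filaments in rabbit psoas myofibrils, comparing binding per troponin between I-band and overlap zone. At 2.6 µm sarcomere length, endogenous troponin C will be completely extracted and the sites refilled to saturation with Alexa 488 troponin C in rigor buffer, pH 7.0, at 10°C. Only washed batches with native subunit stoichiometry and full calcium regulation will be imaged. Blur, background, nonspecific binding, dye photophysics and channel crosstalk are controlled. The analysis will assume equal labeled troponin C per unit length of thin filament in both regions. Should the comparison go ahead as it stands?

The comparison requires that a given length of thin filament carry the same amount of labeled troponin C in both zones at the moment of imaging. Troponin sites repeat regularly along the filament, and a 2.6 µm sarcomere provides a substantial stretch of each zone, so the question is whether occupancy could differ.

Extraction and refilling are the first possible source of bias. Rigor crossbridges alter the thin filament in the overlap zone, so troponin C need not leave or rebind at the same rate there as in the I-band. A partial exchange could therefore produce uneven labeling. Here, however, complete extraction leaves no unlabeled protein behind, and saturation brings fast and slow sites to the same endpoint.

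Loss after washing deserves more attention. Once free troponin C is removed, any that dissociates is unlikely to be replaced, and the I-band, lacking stabilization by crossbridges, could empty first. Rapid release, though, normally requires stripping divalent cations from the structural sites, typically with chelator at low ionic strength. In ordinary magnesium-containing rigor buffer at 10°C, dissociation should be slow relative to an imaging session. Moreover, stoichiometry is assessed on washed material. Because neither zone can exceed full specific occupancy, a native overall ratio leaves little room for a substantial deficit in either.

The dye could also weaken anchoring or disturb function, but a serious defect would conflict with the required stoichiometry and full calcium regulation. Finally, crossbridges may change troponin C conformation and hence its affinity for the sensitizer. That would be a real difference in binding per troponin, which is the quantity being sought, and would leave the denominator intact. The optical effects that could imitate it are already controlled.

The comparison should go ahead as it stands. Complete replacement and the acceptance criteria support equal labeling per unit length with high confidence, and any remaining imbalance is likely to be too small to justify additional work.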